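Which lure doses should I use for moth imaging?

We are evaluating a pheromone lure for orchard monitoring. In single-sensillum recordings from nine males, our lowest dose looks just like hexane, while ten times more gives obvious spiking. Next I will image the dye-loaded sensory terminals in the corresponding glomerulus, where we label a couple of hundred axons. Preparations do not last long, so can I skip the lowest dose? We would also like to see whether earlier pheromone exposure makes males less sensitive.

Keep that dose, because it may well give a small, measurable signal. Spontaneous firing easily hides an occasional extra spike in one neuron. Your glomerulus adds those spikes across more neurons in one puff than your whole electrode series contained, which can outweigh the noise of the dye.

To check, choose a rate increase that fits both your confidence interval and your dose curve. Divide it by the standard deviation of firing rate across trials, then multiply by the square root of the labeled axon count. A hypothetical 0.4 Hz increase against 2 Hz of noise gives a detectability of 0.2 for one cell and about 2.8 for 200. Shared fluctuations and optical noise will reduce that.

Measure ΔF/F over all the labeled terminals together, average each male's repeats, and look for a dose-dependent signal above hexane. Direct support for this advantage is narrow and comes from flies, so test doses on either side.

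For the exposure question, record spike dose-response curves too. Adaptation can reduce firing while terminal calcium holds steady.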